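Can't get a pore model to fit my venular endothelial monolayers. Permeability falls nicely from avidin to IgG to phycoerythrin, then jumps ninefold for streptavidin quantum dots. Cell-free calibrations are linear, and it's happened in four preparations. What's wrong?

The dots probably take a different route, and size predicts permeability only among tracers that share one. In cultured endothelium, streptavidin dots appear to cross through cell bodies, so they can outpace much smaller proteins sieved by intact junctions. Fit only the three proteins, remembering that avidin is cationic, and report the dots separately as apparent permeability. Fluorescent Ficoll is a better large probe.

To check the route, grow cells on biotinylated substrate and look for diffuse deposits sparing nuclei, rather than junctional lines or spots. Dots retained in cytoplasm look similar, so confirm capture with a biotin-free control.

The mechanism is uncertain. Compare flux at 37 °C and 4 °C alongside phycoerythrin. Diffusion should fall roughly twofold, whereas transcytosis should nearly stop. Try biotin-blocked and plain PEG-coated dots on inserts to test the coating's role.

Less likely, the dots or their buffer may open junctions. Check TEER or IgG flux with dots and with buffer alone, then exchange the buffer or lower the dose if needed. Also remake standards in cell-conditioned medium, which can change dot brightness.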